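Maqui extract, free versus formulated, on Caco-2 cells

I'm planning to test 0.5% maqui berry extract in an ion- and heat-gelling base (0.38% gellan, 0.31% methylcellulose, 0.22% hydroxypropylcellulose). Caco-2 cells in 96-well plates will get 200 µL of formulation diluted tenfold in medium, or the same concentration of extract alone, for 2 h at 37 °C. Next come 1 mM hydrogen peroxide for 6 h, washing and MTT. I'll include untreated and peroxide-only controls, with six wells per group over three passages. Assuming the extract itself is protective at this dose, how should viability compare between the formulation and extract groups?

After tenfold dilution, both groups receive 0.05% extract, and the formulation wells contain 0.038% gellan, 0.031% methylcellulose and 0.022% hydroxypropylcellulose. That is only about 0.09% polymer in total.

If the comparison proved misleading despite good controls, the unseen step would be the vehicle's contact with the cells, since neither control contains polymer. A gel that starved or injured them would look like lost protection. However, the cellulose ethers are far too dilute to gel at 37 °C. Calcium in the medium may organise the gellan into a tenuous network, but something that is over 99.9% water barely slows glucose, oxygen or small polyphenols. These polymers are also well tolerated by cells. Masking the protection would require substantial injury within hours, which is unlikely. The same open structure should neither withhold much extract nor shield cells from peroxide.

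A second unseen step is carryover. Maqui polyphenols can reduce MTT directly, so extract retained in a gellan film could inflate the formulation reading. Yet the network is fragile and the wells are washed before MTT, while small solutes readily diffuse out of a thin film. Residue would have to generate a sizeable share of the cellular signal to matter, and a small contribution is much more plausible. Cell-free wells taken through the same steps would check this if the formulation read unexpectedly high.

Viability should therefore be about the same in the formulation and free-extract groups, with both above the peroxide-only control and probably at or below untreated cells. That would show that the base preserves the extract's protective activity. No clear advantage for the formulation should be expected, because its purpose is to gel and stay on a mucosal surface, and a diluted, static well gives it little opportunity to do so.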